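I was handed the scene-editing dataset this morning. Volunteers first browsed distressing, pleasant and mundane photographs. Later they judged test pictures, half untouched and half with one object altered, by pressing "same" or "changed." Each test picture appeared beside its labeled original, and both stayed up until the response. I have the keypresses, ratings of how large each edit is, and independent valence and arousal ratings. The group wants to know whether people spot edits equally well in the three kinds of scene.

Each response arises from someone looking between two pictures, gathering evidence of a mismatch and deciding whether it is enough to report. The counts therefore reflect both sensitivity and willingness to press "changed."

Could a correct answer also come from forgetting? That happens in memory tests where an altered picture appears alone. People can call it new because they notice the alteration or because the original never comes to mind. There I would want a separate "similar" answer, scored against unrelated pictures, since the choice of score can reverse the ordering of emotional and neutral scenes.

These volunteers, however, had the labeled original in view throughout the decision. Nobody needed to retrieve it. The two keys are adequate, and I can do the ordinary analysis.

1. For each volunteer and scene type, I will count "changed" responses to edited pairs as hits and to untouched pairs as false alarms.
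2. I will turn these into rates, H and F, adding 0.5 to each count and 1 to each trial total so that perfect performance stays finite in the next step.
3. I will calculate sensitivity as z(H) − z(F) and bias as −[z(H) + z(F)]/2, with z denoting the standard normal quantile.
4. I will compare sensitivity across scene types in a repeated-measures ANOVA and report paired differences with confidence intervals.
5. I will check that edit sizes are comparable, since larger edits would make a category easier regardless of emotion.
6. Before attributing anything to valence, I will compare more and less arousing pictures within each type, keeping valence ratings matched.

My write-up will describe the outcome as visual detection of edits, because this task does not measure how well the photographs were remembered.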